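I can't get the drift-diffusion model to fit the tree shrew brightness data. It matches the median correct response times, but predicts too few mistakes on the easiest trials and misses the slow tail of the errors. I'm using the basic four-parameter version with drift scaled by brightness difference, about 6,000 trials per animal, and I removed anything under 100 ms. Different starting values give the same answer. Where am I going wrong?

Your fitting is probably fine, and the model is too simple. With an unbiased starting point, the basic version predicts identical response time distributions for correct and error trials at each brightness difference, so it can't produce slow errors. It also predicts almost no mistakes when drift is high.

I'd add across-trial drift variability first, which gives slow errors, and then a lapse mixture for the easy mistakes. Start the lapse rate around 2 to 5% and let it fit, with random choices and a broad response time distribution. Fit each animal's full distributions by likelihood, compare the additions separately and together on held-out sessions, and check error quantiles at each difficulty. You should have enough trials for both.

To see which matters more, look at the easy errors. If they're slow and cluster in runs or late in sessions, the shrews are probably disengaging, and modelling those periods separately may fix both problems. If errors are scattered and slower at every difficulty, drift variability is the better explanation. Any very fast errors at chance accuracy are guesses that survived your 100 ms cutoff, so raise it to where accuracy starts climbing.

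If the misfit remains, let drift saturate with brightness difference, then try collapsing bounds. PyDDM handles both, along with lapse mixtures.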